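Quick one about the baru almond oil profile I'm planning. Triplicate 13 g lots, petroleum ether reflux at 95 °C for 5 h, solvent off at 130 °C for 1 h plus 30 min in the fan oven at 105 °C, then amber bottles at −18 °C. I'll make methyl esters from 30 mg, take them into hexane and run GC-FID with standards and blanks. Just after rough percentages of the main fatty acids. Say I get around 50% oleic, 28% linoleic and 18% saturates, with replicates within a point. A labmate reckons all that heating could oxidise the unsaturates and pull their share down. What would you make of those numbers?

Your labmate's mechanism is real, and your controls wouldn't reveal it. The standards skip the extraction and oven, and all three lots get the same heating, so they could agree closely while sharing a bias. Normalising to total peak area wouldn't cancel it either, because linoleic oxidises faster than oleic and the saturates barely react.

The amount of oxidation needed is large, though. Lowering linoleic from 29% to 28% means losing about 5% of it, which is roughly 50 millimoles per kilogram of oil. That is equivalent to generating a peroxide value near 100 milliequivalents per kilogram, so even a one-point shift implies badly oxidised oil. Changing your rough profile would take several times that.

Your conditions are unlikely to get there. During reflux, the oil stays near the solvent's boiling point, whatever the heater setting, and solvent vapour displaces much of the air. The 90 minutes of drying is the more vulnerable stage, especially the hour at 130 °C. However, a crude, oleic-rich oil with its natural tocopherols and very little linolenic acid should resist extensive oxidation for that long. You may raise the peroxide value and use up some antioxidant, but my rough expectation is a shift of a point or less in the main fatty acids. Differences in FID response among these esters are also too small to matter for your purpose.

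I'd take the numbers at face value and report about 50% oleic, 28% linoleic and 18% saturates as shares of total fatty acid methyl esters, with the remaining 4% or so being minor components. That is a sensible profile for baru oil, and you can go ahead as planned. Gentler solvent removal would matter if you later wanted tocopherols, peroxide value or oxidative stability from the same oil.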